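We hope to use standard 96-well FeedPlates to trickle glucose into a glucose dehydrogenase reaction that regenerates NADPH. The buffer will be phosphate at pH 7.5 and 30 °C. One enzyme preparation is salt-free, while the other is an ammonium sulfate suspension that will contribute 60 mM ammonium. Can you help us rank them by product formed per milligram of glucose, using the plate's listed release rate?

Measure the supply first. With cell-free Wilms-MOPS mineral medium at pH 7.5 and 37 °C, that much ammonium roughly halves these plates' measurable glucose delivery. Your buffer might behave differently, but the same drop would make the suspension look unfairly poor.

Shake three enzyme-free wells with ammonium and three without, at matched pH and osmolality, for 24 hours at 30 °C. Assay glucose, correcting for evaporation by weight. If they differ by clearly more than 10%, fit a separate mass-versus-time line, with an intercept, for each mixture. Otherwise, rank both using one line measured in your buffer.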